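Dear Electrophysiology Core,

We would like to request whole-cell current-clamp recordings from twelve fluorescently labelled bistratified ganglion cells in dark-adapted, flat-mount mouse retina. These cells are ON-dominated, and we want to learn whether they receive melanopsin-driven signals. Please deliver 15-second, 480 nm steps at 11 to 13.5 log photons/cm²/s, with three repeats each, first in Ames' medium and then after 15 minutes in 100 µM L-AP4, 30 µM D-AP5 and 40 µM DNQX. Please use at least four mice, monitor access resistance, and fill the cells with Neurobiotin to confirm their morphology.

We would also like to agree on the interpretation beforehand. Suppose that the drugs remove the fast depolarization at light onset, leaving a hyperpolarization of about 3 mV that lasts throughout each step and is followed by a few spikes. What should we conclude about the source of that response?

The sign of the remaining response matters most to me. Melanopsin in the recorded cell should produce a slow depolarization that outlasts the light, and direct electrical coupling to a melanopsin cell should pass on the same sign. A hyperpolarization followed by spikes looks more like an OFF response.

It is tempting to assume that the drugs have removed all rod and cone input, so that anything left must come from melanopsin. But these cells are bistratified, and their dominant ON input may conceal a weaker OFF input. The cocktail does not treat the two equally. L-AP4 is an agonist that holds ON bipolar cells in their dark state, and 100 µM should be ample. DNQX must compete with the glutamate that photoreceptors release continuously in darkness, and 40 µM may leave some transmission, particularly at the kainate receptors of OFF bipolar cells, although results differ between labs on whether OFF responses survive this cocktail. If a little excitation also gets through to the ganglion cell, light would withdraw it for the whole step, and its return would trigger a few spikes. Losing the fast ON depolarization would not show that this route was closed.

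There is a possible melanopsin route too, since photosensitive ganglion cells can drive amacrine cells through gap junctions, and those could inhibit your cell without glutamate. The spikes would then be a rebound. However, I would expect that inhibition to build slowly, favour the brighter steps and linger for seconds afterwards. A response that spans each step, down to 11 log photons, and ends with it fits poorly. Drifting access resistance would not produce something repeatedly locked to the light, and the fills can show dendrites in the OFF layer but cannot identify what drives them.

I would therefore agree to read this as probable residual rod or cone signalling through an incompletely blocked OFF pathway, and not as evidence of melanopsin input. I am fairly confident of that, though less sure which receptor is responsible. While each responding cell is still held, I would add the kainate antagonist ACET together with a stronger AMPA block and repeat the steps. I expect the response to disappear, and would reopen the melanopsin explanation only if it persisted.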